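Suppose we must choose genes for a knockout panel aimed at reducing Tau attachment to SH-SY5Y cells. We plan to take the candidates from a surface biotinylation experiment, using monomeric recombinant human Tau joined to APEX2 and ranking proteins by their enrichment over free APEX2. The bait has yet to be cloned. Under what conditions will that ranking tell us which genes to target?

Write a protein's signal roughly as S = B + kF, where B is background, F is fusion bound nearby through Tau, and k is labeling efficiency. Free APEX2 estimates B, so enrichment is 1 + kF/B. If F is zero, even true receptors score about one, and we rank noise.

N-terminal APEX2 can abolish Tau's binding to these cells, although it is far in sequence from the heparin-binding repeats. The C-terminal fusion binds dose-dependently. Therefore, tag the C-terminus, and choose knockouts only after a matched-dose blot of washed cells shows fusion retained like untagged Tau and above free APEX2.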